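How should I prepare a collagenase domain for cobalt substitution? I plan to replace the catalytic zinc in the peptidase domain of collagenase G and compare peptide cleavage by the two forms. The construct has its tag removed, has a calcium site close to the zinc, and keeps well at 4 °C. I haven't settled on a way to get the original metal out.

Best answer. Any swap contains a hidden experiment, which is whether the vacated site still works. If emptying it does lasting harm, every replacement performs badly, and the newcomer gets blamed for what the preparation did. You could end up reporting that cobalt can't support catalysis in protein that zinc couldn't have revived either.

There is reason to suspect this in your enzyme's family. The collagenase T peptidase domain recovers from overnight EDTA when it gets zinc and calcium together, but after 1,10-phenanthroline it can stay impaired with either or both. One unverified idea is that phenanthroline distorts the zinc ligands while binding inside the site. Results conflict between labs, and many zinc proteases tolerate it, so you need to test your own construct.

Do a zinc-for-zinc swap before touching cobalt. Set up 10 mM EDTA, 10 mM phenanthroline and a mock overnight at 4 °C. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, and split each four ways: no metal, 10 µM ZnCl₂, 10 mM CaCl₂ and both. Assay after 30 minutes in the cold, and pick the chelator whose samples come nearest to the mock with both metals.

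Even good recovery may be only a few-fold, because considerable activity can outlast overnight chelation. When you move on to cobalt, keep calcium present and run a calcium-only sample, so that you don't credit cobalt with the leftover activity.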